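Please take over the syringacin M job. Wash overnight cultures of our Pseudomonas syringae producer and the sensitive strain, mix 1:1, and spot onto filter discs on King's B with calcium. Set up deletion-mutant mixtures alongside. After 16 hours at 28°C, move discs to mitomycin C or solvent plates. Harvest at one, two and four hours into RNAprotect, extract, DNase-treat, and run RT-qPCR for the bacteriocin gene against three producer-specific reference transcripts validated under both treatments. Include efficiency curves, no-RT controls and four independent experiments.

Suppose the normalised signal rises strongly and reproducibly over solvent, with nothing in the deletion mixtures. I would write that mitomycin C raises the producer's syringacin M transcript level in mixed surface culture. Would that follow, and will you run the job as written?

Relative RT-qPCR is simplest in a pure, uniform culture, where target and reference RNA come from the same cells. Here we have two strains on a filter, one able to kill the other, so we should check whether a changing population could imitate induction.

If the references amplified both strains, losing sensitive cells would inflate the apparent signal. Ours are producer-specific and validated under both treatments, so the strain ratio largely cancels. A related sequence in the sensitive strain could also confuse things, especially if mitomycin C induced it, but that would show up in the treated deletion mixtures, where we see nothing.

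Next, DNA damage can trigger lysis and amplify prophage-associated DNA. Extra gene copies could masquerade as transcript, but DNase and the no-RT controls address that. If extra copies yield more RNA, the transcript level has still risen. Lysis of the most strongly induced producers would tend to remove target RNA, shrinking the rise rather than creating it, and the early harvests help there. Likewise, uneven drug penetration through a sixteen-hour spot would dilute the response with unexposed cells. Neither readily explains a strong increase.

Could transfer, iron limitation on King's B or competition induce the gene? They might, but the solvent discs share the same medium, history and handling. Mitomycin C could also act partly through the neighbours, with damaged sensitive cells stimulating the producer. That would matter if we claimed direct induction, but your sentence specifies mixed surface culture and leaves the route open. It also makes no claim about protein release or killing, and holds whether all producers respond or only a minority respond very strongly.

Your conclusion would follow, and I would run the job as written. Given a strong, reproducible rise with those controls behaving, the risk of a misleading result is low, and I would be quite confident that mitomycin C raises the producer's average syringacin M transcript level under these conditions.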